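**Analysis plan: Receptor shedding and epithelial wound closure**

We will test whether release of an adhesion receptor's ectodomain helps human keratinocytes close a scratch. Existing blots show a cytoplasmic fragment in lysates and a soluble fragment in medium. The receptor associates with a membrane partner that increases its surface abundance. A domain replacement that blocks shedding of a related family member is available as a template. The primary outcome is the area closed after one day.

We will not assume that the template transfers, because a borrowed swap can preserve cleavage while breaking partner binding, making slow closure misleading. Fly Robo3 behaves this way biochemically in culture, although our receptor remains untested.

We will first locate the cut by comparing deglycosylated fragments with truncation standards, then mutate locally. Variants will enter the wound analysis only if, at matched expression, they reduce both soluble ectodomain and fragment/(fragment + full-length), retain ligand and partner binding, and show the normal partner-induced rise in biotinylated surface receptor divided by input. If none qualifies, we will not assign closure defects to shedding alone.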